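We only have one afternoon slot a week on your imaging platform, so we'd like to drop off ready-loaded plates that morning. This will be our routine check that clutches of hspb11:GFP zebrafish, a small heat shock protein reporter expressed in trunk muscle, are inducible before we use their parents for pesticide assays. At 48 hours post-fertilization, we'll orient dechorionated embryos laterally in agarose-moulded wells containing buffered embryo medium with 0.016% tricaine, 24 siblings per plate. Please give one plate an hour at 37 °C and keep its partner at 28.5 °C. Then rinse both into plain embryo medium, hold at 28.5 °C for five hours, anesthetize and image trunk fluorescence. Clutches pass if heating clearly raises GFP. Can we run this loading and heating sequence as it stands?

An hour at 37 °C is a reasonable heat shock for 48-hour embryos, and five hours should allow GFP to accumulate and mature. The agarose and medium will take some minutes to warm, but that should leave much of the hour at temperature. Siblings control for genetic background and basal expression. Both plates are imaged anesthetized after recovery at the same temperature, so movement and the temperature dependence of fluorescence shouldn't bias the readout.

The embryos also sit in tricaine from loading until the end of heating. Both plates get it, which looks balanced, but that only helps if anesthesia leaves the response to heat intact. Tricaine blocks voltage-gated sodium channels and silences the motor drive to trunk muscle. That matters for hspb11, because its expression responds to muscle activity and the associated calcium rise, which is why it reports pesticides that cause hyperactivity.

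Heat could induce it directly through protein damage and heat shock factor, even in paralysed muscle. But warming also changes motor activity, and I can't tell how much of this reporter's response depends on contraction. If a substantial part does, a good clutch could show little induction. The unheated partner wouldn't reveal the problem, since two dim plates look the same whether the reporter is poor or its induction was suppressed. Rinsing afterwards restores movement only once the stimulus has gone. Tricaine can also depress the circulation just when warming raises oxygen demand, adding a stress that falls mainly on the heated plate. I can't dismiss either risk, and a false failure would mean rejecting useful parents.

What does the early tricaine buy? It holds the embryos in position, but they are then rinsed and left awake for five hours, so their orientation will need resetting before imaging anyway. Leaving it out costs almost nothing and still fits a morning drop-off and afternoon slot.

I won't run the sequence as it stands. I'll ask for both plates to be loaded in tricaine-free embryo medium and keep the embryos awake through the wait, the hour's treatment and the five-hour recovery. We'll anesthetize and orient them laterally just before imaging.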